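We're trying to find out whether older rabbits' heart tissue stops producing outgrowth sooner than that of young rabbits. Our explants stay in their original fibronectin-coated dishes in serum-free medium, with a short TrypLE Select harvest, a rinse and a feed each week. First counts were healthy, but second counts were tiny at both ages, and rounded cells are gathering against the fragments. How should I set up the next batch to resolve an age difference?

Restore the surface after every harvest, or your counts may reflect attachment more than age. TrypLE probably strips the fibronectin, leaving emerging cells unable to spread without serum. Once the enzyme is rinsed out, bathe the dish and fragments in saline containing 10 µg/mL fibronectin for 30 minutes at 37°C, then return them to medium. Treat both ages identically. This remedy rests on sparse human evidence, so keep some mass-matched dishes on plain refeeding to check its benefit in rabbits. Compare ages by viable cells per milligram once outward spreading is confirmed.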